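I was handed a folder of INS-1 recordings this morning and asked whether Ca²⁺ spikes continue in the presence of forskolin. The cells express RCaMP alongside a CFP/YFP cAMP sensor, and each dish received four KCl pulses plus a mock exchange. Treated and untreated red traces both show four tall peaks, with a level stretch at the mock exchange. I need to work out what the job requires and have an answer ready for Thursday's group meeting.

The treated traces already contain a clear peak for every pulse. I would worry about RCaMP's modest affinity if the drug had flattened them, since small spikes can escape it. That would call for YC-Nano50 in sister dishes without the cAMP sensor. Here RCaMP sees the spikes in both conditions, so this folder is enough.

I will subtract background, normalize to baseline and count reversible, pulse-locked rises exceeding the mock exchange. On Thursday I can say that spikes continue under forskolin, without claiming that their size is unchanged.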